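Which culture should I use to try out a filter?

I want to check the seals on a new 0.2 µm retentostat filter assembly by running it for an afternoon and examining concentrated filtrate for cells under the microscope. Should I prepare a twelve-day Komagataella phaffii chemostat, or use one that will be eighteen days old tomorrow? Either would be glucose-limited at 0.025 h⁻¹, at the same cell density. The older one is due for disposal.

Best answer:

Contaminating a valuable culture is the obvious fear, but yours is being thrown away anyway.

The more interesting difference is age, since cells bring their past conditions into whatever follows. In this yeast, the longer chemostat can nearly double maintenance and reduce viability during later retention. That misleads you whenever your result depends on the cells' physiology.

Yours depends on their size. Live or dead, yeast cells are far too large for those pores, and both kinds show up under a microscope. The older cells may well be altered, but they will reveal a leak just the same.

Use the eighteen-day culture. Run at your intended flow, inspect the filtrate, and reseat the seals if cells appear.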